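This method tests whether engineered bacterial light-harvesting (LH1) polypeptides need calcium to assemble with bacteriochlorophyll a in octyl glucoside. Modest ionic strength can make calcium look essential when it only helps. Chimeric Rhodobacter sphaeroides polypeptides carrying Thermochromatium tepidum C-termini form B820 subunits and LH1 weakly without calcium at an ionic strength near 0.02 M. Calcium stabilises this complex and improves its formation about threefold. Near 0.06 M, calcium-free assembly can become undetectable, while assembly with calcium persists at a lower yield.

Ionic strength itself probably pushes the already poor assembly below detection. The chimera's sensitivity might reflect marginal stability in general, or charge interactions particular to its C-termini.

For such chimeras, work near 0.02 M with no added salt. Calculate ionic strength as I = ½Σcz², where c is each ion's molar concentration and z its charge, counting buffer and any chelator. Avoid phosphate, which precipitates calcium and contributes about 0.12 M at 50 mM and pH 7.5. One option is 50 mM Tris, pH 8.5, made from 435 mg Tris base and 221 mg Tris hydrochloride per 100 mL. Its ionic strength is about 0.014 M alone and 0.029 M with 5 mM CaCl₂.

Combine the engineered α polypeptide with its matching β and pigment. One way to assemble them is to dilute octyl glucoside from 0.9% through 0.75% to 0.64%, following B820 formation by absorbance. Split the sample, bring one portion to 5 mM CaCl₂ from a 1.0 M stock, and chill both to 4 °C to form LH1. Include a calcium-free control with 15 mM NaCl to match the ionic strength that CaCl₂ adds.

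To measure your construct's salt sensitivity, reconstitute it in duplicate with and without 45 mM NaCl, each with and without 5 mM CaCl₂. If it assembles without calcium at low salt, report any calcium gain as enhancement. Otherwise, report only that no calcium-free assembly was detected at that ionic strength.

The salt caution concerns assembly of this chimera in vitro, and complexes already assembled in cells can survive 200 mM NaCl. Wild-type Rba. sphaeroides polypeptides can assemble equally well in phosphate and low-salt Tris, so phosphate remains reasonable for calcium-free wild-type work. Their success, however, does not clear a buffer for an engineered construct. For other engineered LH1 pairs, use low salt by default as a cheap precaution, and run a salt series on the construct itself before adopting a saltier buffer.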